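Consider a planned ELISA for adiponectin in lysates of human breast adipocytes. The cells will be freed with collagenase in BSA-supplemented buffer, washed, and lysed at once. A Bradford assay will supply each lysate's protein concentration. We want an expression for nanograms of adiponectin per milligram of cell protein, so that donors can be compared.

Dividing the ELISA result by the Bradford result assumes that all the protein is cellular, yet albumin can accompany these cells through three extra washes.

With adiponectin T, cell protein P and residual albumin B, we want T/P but obtain T/(P + B). The answer is scaled down by P/(P + B), which may differ between donors. Washing shrinks B, and omitting BSA eliminates it.

Yield seems unharmed by omission, although that is little tested. Exclude BSA from the digest and every wash, check the first batch for yield and intact cells, and then report T/P.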